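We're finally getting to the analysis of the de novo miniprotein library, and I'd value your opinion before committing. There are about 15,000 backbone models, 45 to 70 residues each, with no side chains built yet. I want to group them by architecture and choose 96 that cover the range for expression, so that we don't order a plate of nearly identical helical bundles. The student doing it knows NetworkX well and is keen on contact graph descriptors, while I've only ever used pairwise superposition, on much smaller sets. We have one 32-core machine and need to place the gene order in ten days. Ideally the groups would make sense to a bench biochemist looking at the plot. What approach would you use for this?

I'd stay with superposition. Group by secondary structure order from DSSP (HHH, EHEE and so on), then cluster within groups by TM-align score, using average linkage and starting near 0.6. Time 1,000 pairs first, but even all 112 million should take about a day or less on 32 cores.

Give each architecture a few wells, cap the helical bundles, and fill the remainder with the most dissimilar cluster representatives. Plot a tree with a cartoon per group.

Graph summaries tend to blur different folds, but your student could use strand-pairing and helix-contact graphs to label topologies. Mean degree and clustering may separate all-helix from all-sheet designs in a narrow C-alpha cutoff window near 5.5 Å, where mainly helices close triangles. Check that against DSSP, and expect mixed folds to overlap both. Foldseek is faster than TM-align if needed, though less dependable on such short chains.

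Finish clustering by day three and keep several candidates per well, because sequence design and AlphaFold checks will eliminate some.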